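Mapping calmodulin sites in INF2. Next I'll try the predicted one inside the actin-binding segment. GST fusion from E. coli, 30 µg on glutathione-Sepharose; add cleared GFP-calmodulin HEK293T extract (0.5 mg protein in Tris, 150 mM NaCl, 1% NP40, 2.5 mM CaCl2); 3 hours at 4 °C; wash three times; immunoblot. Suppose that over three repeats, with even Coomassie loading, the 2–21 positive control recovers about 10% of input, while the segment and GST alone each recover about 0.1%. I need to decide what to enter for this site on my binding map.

The obvious reading is that this segment doesn't bind calmodulin. It matches GST alone in all three repeats, while the 2–21 control recovers about 100 times more with equal loading, so the calmodulin, calcium and washes are all working.

Because the segment binds actin, though, actin from the extract could be sitting on it and covering the site. To explain this result, it would have to block nearly all the bait. Is there enough? At roughly 30 kDa, 30 µg of fusion is about 1 nmol. If actin is roughly 2–5% of the cleared extract, I'm adding 10–25 µg, or about 0.25–0.6 nmol. Even if every actin molecule bound one bait molecule, about 40% or more of the bait would remain free. The real occupancy should be lower, since profilin, thymosin β4 and other proteins compete for that actin. That could cost me around twofold in signal, but a site comparable to 2–21 would still recover several percent of input, far above 0.1%.

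The negative therefore holds. I'll enter the site as "predicted, no detectable Ca²⁺-calmodulin binding as an isolated segment by GST pull-down", with the supporting figures: about 0.1% of input, equal to GST alone, versus about 10% for residues 2–21, in 2.5 mM CaCl2, n = 3.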